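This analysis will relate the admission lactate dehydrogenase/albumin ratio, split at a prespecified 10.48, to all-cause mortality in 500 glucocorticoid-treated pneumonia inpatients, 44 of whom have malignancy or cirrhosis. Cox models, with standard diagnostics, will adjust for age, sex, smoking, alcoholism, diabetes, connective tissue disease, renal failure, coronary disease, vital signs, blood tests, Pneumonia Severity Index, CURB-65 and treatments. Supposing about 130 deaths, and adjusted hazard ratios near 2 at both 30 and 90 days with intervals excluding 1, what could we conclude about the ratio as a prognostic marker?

Malignancy and cirrhosis deserve a look because both can raise lactate dehydrogenase, lower albumin and shorten survival, and neither appears separately in the model. However, they affect only 44 of 500 patients, about 9%. As a rough illustration, if they tripled mortality and occurred in 15% of the high-ratio group against 5% of the low-ratio group, they would inflate the hazard ratio by 1.30/1.10, or about 1.2. Producing a doubling would require a much more extreme imbalance and effect. The Pneumonia Severity Index also awards points for neoplastic and liver disease, so part of this modest bias is already removed.

Model size is another consideration. About 130 deaths, and fewer by day 30, must support many covariates, which could inflate the estimate somewhat. With one exposure of interest and a prespecified threshold, this is unlikely to create a twofold association. The two time points share their early deaths, so their agreement is not independent confirmation.

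The results would support a ratio above 10.48 as a prognostic marker in glucocorticoid-treated pneumonia inpatients, associated with roughly twice the hazard of death over 30 and 90 days after accounting for the measured factors and severity scores. Excluding the 44 patients would probably change the estimate little. The findings would not establish causation or that 10.48 is the best threshold, and clinical adoption would require showing improved prediction in a separate cohort.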